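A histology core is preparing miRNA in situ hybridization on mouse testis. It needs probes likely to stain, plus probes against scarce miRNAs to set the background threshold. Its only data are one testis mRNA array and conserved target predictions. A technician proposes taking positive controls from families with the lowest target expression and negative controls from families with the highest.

Only one profile exists, so every shift compares different genes with each other.

**1. Which half of the proposal fails, and why?**

The choice of negatives fails. Depressed targets suggest abundance, but elevated targets indicate no greater scarcity than unshifted ones. They may reflect gene properties, since such sets tend to have long, GC-poor 3′UTRs. An expressed miRNA used as a negative would inflate the threshold and hide real staining.

**2. How should candidate positives be found?**

Keep present genes and seed families with over 50 expressed targets. Test for reduced log expression against all expressed predicted targets, using one-sided Wilcoxon rank sum and Welch tests at p < 0.1. Make a third, similarly sized list from the highest ratios of targets below to targets above the background median. Accept families appearing on at least two lists.

**3. Where should negatives come from?**

Consider elevated and unshifted families equally, and let RT-PCR on testis establish which miRNAs are scarce. Measure the positives too, because the screen makes errors and cannot resolve family members.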